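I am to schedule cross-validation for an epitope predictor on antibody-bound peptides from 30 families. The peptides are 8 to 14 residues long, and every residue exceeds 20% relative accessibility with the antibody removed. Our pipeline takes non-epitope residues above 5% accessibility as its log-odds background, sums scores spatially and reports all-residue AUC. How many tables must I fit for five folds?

The reference set passes through a filter that the test set skips. That can cost accuracy, because a model loses the contrast with easy negatives on which it is still graded. In folded antigens those negatives are the core, whose composition supplies a signal that a separate exposure term doesn't fully replace.

But the filter has to remove something for that to happen. My least accessible residue is well above the cutoff, so filtered and unfiltered backgrounds have identical counts. Running both would just duplicate the work.

I'll leave the pipeline as it is and fit five tables, each trained on 24 families and tested on the remaining six.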